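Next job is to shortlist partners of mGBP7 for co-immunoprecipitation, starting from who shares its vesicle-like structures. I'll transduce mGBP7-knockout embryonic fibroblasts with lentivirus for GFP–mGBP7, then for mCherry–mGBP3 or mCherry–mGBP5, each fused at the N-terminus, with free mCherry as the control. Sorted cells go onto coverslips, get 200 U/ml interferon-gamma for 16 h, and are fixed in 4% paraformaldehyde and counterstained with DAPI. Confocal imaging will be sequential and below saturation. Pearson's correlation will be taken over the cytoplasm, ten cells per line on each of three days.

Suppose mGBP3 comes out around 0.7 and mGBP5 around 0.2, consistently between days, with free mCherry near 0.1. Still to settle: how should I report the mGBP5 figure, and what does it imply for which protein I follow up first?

My signal starts as a fusion protein, so could the tags be steering it? They would have to displace most of the mGBP5 to turn strong overlap into 0.2. Yet mGBP3 carries the same mCherry and reaches 0.7, free mCherry shows little overlap, and N-terminal tagging leaves mGBP5's C-terminal prenylation site available. That makes a tag artefact unlikely. Cleavage could release diffuse mCherry, but nothing here suggests it, and my co-immunoprecipitation input blot will show it.

Interferon also induces untagged mGBP3 and mGBP5, which I won't see, but the fusions should mix with those pools. Paraformaldehyde should retain both soluble and membrane-associated protein, and sequential, unsaturated imaging limits false overlap. Finally, Pearson's coefficient pools the whole cytoplasm, so a small vesicular fraction could be diluted by protein elsewhere. That limits how firmly I can claim absence, without undermining the ranking.

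I'll report mGBP5 as showing little or no colocalisation with mGBP7 under these conditions, with r about 0.2 against 0.1 for free mCherry, giving the three daily means. It doesn't mean 20% overlap or exclude a transient interaction. I'll follow up mGBP3 first, letting co-immunoprecipitation test whether the shared location reflects association, and keep mGBP5 as a lower-priority comparison.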